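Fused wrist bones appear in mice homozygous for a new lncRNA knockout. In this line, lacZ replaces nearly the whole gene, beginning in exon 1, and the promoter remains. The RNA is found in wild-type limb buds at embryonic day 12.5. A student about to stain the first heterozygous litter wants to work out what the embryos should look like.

The fused bones arise from what was removed, whereas staining depends on what remains being able to express lacZ. The first therefore cannot guarantee the second. Beyond the promoter, expression might need elements in exon 1 or the first intron, so these embryos could be blank. Hotair is the one direct precedent, since its near-complete replacement is silent while its exon 2 allele reports faithfully. Stain about five heterozygotes beside wild types and a proven lacZ line. If only the positive control stains, keep this allele for phenotyping and map expression by in situ hybridization.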